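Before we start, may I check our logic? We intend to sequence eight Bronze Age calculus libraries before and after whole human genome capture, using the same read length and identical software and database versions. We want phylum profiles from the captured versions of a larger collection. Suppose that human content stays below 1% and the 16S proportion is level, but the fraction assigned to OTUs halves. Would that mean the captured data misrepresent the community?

A database mismatch is the first thing many would suspect, but your identical versions exclude it.

Your inference runs from how much is lost to what is left. Those are separate questions for any filter. A loss spread evenly across categories costs precision, whereas an uneven one shifts their proportions, and the total cannot tell you which has occurred.

Here the filter is OTU assignment and the categories are phyla. Treating a lower yield as proof of bias could make you abandon a collection that would answer your question.

A fall of about half is a recognised outcome of this capture in calculus, even with so little human DNA, a stable 16S share and longer human fragments. Its cause hasn't been established. Although the evidence is limited, the reads that remain give phylum proportions close to the shotgun ones.

Rarefy each pair to the same number of assigned reads, around 1,700 or more, and compare phyla directly. They should agree. If so, proceed with about twice your shotgun depth, once you have checked that duplication leaves room for deeper sequencing.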